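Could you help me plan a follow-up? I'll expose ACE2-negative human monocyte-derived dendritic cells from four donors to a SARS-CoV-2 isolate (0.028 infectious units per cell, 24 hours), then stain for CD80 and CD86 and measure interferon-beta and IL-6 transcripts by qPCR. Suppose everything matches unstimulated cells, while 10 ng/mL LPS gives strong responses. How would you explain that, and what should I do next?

I'll follow the virus first. At 0.028 infectious units per cell, at most about 3% of cells could initially be infected, so I wonder whether the dose is simply too low. But surface receptors encounter noninfectious particles too, and these commonly outnumber infectious ones by roughly a thousandfold or more. That suggests tens of particles per cell or more. Some stay in the medium or stick to plastic, but many cells should meet virus over 24 hours. A weak response at much higher doses remains possible, though a potent surface agonist would probably register.

Where does captured virus go? Lectins can hold it at the surface or route it into endosomes for degradation. Without ACE2, little should fuse, so little RNA reaches the cytosol and no replication intermediates accumulate for MDA5 to detect. These cells also lack the strong TLR7 response of plasmacytoid dendritic cells.

Then I follow the response. Interferon-beta and IL-6 transcripts could rise and decay before harvest, while their proteins leave with the discarded supernatant. That could hide a brief pulse, but CD80 and CD86 stay elevated much longer, so substantial activation should leave a trace. Activated cells could also stick to the plate or RNA be lost in extraction, but the strong LPS result shows that responses survive harvesting, staining and qPCR.

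My reading is that this isolate does not appreciably activate these cells at this dose, most likely because it neither triggers their surface sensors effectively nor infects them. Next I would test whether providing entry restores sensing, using ACE2-expressing and control-vector cells, each with virus or mock inoculum, since gene delivery can itself activate them. I would measure subgenomic RNA, sample at 6 and 24 hours, save supernatants, and include about 0.3 and 3 infectious units per cell to see how far the negative result extends.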